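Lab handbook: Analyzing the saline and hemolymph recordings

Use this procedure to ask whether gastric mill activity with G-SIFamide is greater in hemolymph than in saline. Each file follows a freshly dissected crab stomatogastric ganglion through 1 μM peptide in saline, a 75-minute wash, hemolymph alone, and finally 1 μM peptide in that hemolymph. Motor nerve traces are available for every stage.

Rejecting the final responses as desensitized would waste valid data. Lasting gastric mill suppression follows peptide in hemolymph or at 10 μM in saline. Here the only earlier dose was 1 μM in saline, which leaves no detectable suppression.

1. Retain both applications, because neither follows a desensitizing treatment.
2. Score equal windows for inferior cardiac bursts of at least one second with pyloric interruptions, since these mark the rhythm.
3. Run the ordinary paired comparison of rhythmic fractions, because each ganglion supplies its own control.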